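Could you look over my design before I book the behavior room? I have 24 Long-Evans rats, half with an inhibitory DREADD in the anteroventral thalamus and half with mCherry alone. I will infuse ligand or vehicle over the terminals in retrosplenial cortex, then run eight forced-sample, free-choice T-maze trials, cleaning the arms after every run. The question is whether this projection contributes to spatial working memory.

An alternation score pools every way a rat can avoid its last visit, including landmarks, direction, and features of the arm itself. Inhibiting one projection leaves the rat room to compensate. Cleaning reduces odor, but scratches, joints and textures remain, so an impaired rat may score normally. Your most important change is to build in a rotated condition now, making all those features unreliable together. Body turns are a lesser worry, since rats use them poorly when lifted between runs.

1. Use a symmetrical, rotatable cross maze among prominent landmarks. Turning a rigid T would move the start.
2. Train for about twelve standard sessions of eight trials, then at least four drug-free sessions with rotation, so that it is familiar at testing.
3. For each rotated trial, close north, start from south, and force the rat east or west for food.
4. Lift it out and turn the maze 90° or 180° either way. Balance angle, direction and sample side, with no value occurring more than twice running. With 180° alone, returning to the same physical arm would always pay.
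5. Close whichever arm now points north, open both goals, and bait only the room location opposite the sample.
6. Release from the new south arm after about 10 seconds, and score by room location. Match delay and handling on standard trials.
7. Give both groups ligand and vehicle in both tasks, counterbalancing drug order and ideally task order.
8. Confirm similar baseline accuracy and running times, and that controls remain well above 50% with rotation.
9. Test virus by drug within each task. Require the three-way interaction before calling a deficit rotation-specific, and use Bayes factors to judge null results.

Support for this comes from one laboratory, and rotation may simply be harder. Directional cues also survive it, so a deficit would not establish a landmark impairment.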